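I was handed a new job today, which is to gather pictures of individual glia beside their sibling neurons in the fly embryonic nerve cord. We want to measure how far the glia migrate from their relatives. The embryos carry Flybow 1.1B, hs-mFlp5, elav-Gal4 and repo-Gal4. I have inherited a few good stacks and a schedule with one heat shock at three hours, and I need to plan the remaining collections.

Before copying that schedule, I should ask which cell actually changes color. Apparently it is the delaminated neuroblast, frequently one that has already divided. I cannot count on inheritance from the neuroectoderm, so repeating the three-hour treatment would mostly give me families from early neuroblasts.

I will collect eggs hourly at 25°C and split the plates. Half get their only shock at stages 5–8, around 2.5–3.5 hours, and half at stage 11, around 6–7 hours. I will try 28 minutes at 37°C and adjust until neighboring clones are distinct. The early plates remain necessary because, by stage 11, early neuroblasts have made progeny that a new switch cannot reach.

My biggest worry is interpretation. A glial cell born before the switch will not share its younger siblings' color. A purely neuronal clone therefore cannot tell me that its lineage makes no glia. I will check each family against DiI references and note absent members.

This timing is only an inference, so I will log which families each batch supplies before scaling up.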